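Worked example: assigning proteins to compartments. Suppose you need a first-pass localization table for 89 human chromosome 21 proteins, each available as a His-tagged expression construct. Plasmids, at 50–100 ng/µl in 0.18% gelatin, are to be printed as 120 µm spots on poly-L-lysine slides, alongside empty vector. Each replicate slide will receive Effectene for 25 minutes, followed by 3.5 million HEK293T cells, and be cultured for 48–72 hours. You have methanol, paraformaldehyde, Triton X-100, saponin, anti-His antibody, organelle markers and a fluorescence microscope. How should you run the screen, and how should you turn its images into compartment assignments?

Your printing and transfection conditions are reasonable, so the main choice is how to prepare the cells for staining. Methanol can extract soluble proteins and distort membranes, Triton can strip membrane proteins, and saponin can leave nuclear epitopes poorly accessible. Across 89 varied proteins, any single treatment will probably misrepresent some, so parallel slides are worthwhile.

Tag position also matters. An amino-terminal tag can disrupt secretory or mitochondrial targeting, or be cleaved off, while a carboxy-terminal tag can mask peroxisomal or ER retention signals. This should affect a minority, which you can largely flag from sequence. Overexpression can also cause aggregates or ER accumulation, but scoring moderate expressers limits that.

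I would print triplicate spots, fix at about 48 hours before overgrowth, and use paraformaldehyde followed by Triton as the main condition, with paraformaldehyde plus saponin and cold methanol on companion slides. Keep saponin in the antibody and wash solutions. Stain with anti-His, a DNA dye and compatible organelle markers, setting background from the empty-vector spots. Each spot holds only a few dozen cells, with just some transfected, so pool spots to score roughly 20 or more healthy positive cells per protein.

Sort the patterns into nuclear, cytosolic, both, surface, or organellar, then confirm organellar calls by co-staining with the matching marker. Record the compartment, fraction of cells, fixation dependence and confidence. Enter absent signal as undetected, and mark conflicts with predicted targeting signals as provisional until retested with the tag moved. That will give you a sound first-pass table.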